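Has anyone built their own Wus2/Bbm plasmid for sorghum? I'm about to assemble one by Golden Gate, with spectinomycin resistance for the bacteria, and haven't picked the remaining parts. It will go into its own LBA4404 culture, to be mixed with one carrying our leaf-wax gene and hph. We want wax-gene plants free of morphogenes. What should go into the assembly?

Best answer: What you're building is a supplier for other cells. Parts for that job can't be chosen just because they work in the cell that carries them, as feeding the neighbourhood may take far more output.

Your wax-only cells will have no Wus2 gene and must borrow the protein. Copy the weak Axig1:Wus2 unit from a single-vector map and they probably won't get enough. You could end up with a perfectly assembled plasmid and no wax-gene plants.

Give Wus2 a strong promoter, since it has to work across cells. I'd make two transcription units, PLTP:Wus2 and PLTP:Bbm, using the maize promoter for both. Putting it only on Bbm doesn't seem to be enough. Keep hph off this plasmid, so that selection favours the wax construct, and use the finished culture as one tenth of the mix, with both at OD550 0.7.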